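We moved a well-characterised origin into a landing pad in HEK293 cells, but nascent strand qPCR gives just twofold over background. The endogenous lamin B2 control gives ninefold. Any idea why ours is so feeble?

My best bet is a position effect, since origins depend heavily on surrounding chromatin. Ninefold at lamin B2 suggests the preparation is fine. I'd consider these causes in order:

- The pad may be silenced or transcribed through. Check marker expression and run RT-qPCR across the insert, then add flanking HS4 insulators or an upstream polyadenylation signal, respectively.
- The fragment may lack supporting promoter or CpG island sequence, so try a larger piece.
- The assay may miss the peak or use an active region as background. Tile insert-specific primers, normalise to the clone's genomic DNA and use the same negative locus as for lamin B2.

Check the primers first, using leftover material. If the origin is human, also measure its native copy: strong firing there implicates the pad or fragment. If nothing helps, try another integration site.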